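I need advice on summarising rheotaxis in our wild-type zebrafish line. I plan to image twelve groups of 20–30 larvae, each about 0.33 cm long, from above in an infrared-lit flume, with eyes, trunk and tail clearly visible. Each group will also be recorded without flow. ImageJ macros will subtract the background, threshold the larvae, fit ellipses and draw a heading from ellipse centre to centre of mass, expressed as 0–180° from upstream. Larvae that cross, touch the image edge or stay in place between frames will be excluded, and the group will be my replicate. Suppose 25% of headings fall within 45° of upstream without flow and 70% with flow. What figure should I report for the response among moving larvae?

The step worth examining is how a shape becomes a heading. Ellipse fitting suits separate, elongated, fairly straight objects, and getting a direction from it requires one end to be visibly heavier. Your larvae have those properties. They are several times longer than they are wide, they glide nearly straight between swim bouts, and wild-type eyes and head pigment give strong contrast at the front. In ImageJ the ellipse is centred on the outline's centroid, while the centre of mass is weighted by intensity. Measured on the background-subtracted greyscale image, with larvae as the high values, the offset therefore points towards the head.

Could the macro still misjudge the axis or swap head and tail? That would be likely if only the eyes survived thresholding or if animals merged, but you can see the whole body and are excluding crossings. An occasional bent larva will add scatter, and random reversals would shrink the response. Even reversing one heading in twenty would lower a true 70% by only about three points. Wholesale reversal would make upstream swimmers appear to face downstream, which is not what your numbers show.

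A directional bias from the lighting or flume shape could also mimic alignment, but it should appear without flow too. Within 45° of upstream covers a quarter of the 0–180° range, so your 25% baseline is exactly what random headings predict. Excluding stationary larvae limits whom the result describes, and you have already framed it as moving larvae.

I would report that 70% of headings among moving larvae were within 45° of upstream in flow, against 25% without flow, an increase of 45 percentage points. Calculate that difference within each group, and give the mean and confidence interval across the twelve groups, along with the flow speed.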